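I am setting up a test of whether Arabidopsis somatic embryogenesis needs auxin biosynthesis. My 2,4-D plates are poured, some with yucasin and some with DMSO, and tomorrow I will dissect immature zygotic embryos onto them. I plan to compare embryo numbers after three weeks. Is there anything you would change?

Give all the explants one day on plain 2,4-D medium, and only then transfer them to your yucasin and DMSO plates. Going straight onto yucasin can kill every freshly dissected embryo, and the resulting zero would look like blocked embryogenesis even with perfect controls. The delay still puts treatment about five days ahead of detectable embryo identity.

Score survival separately from yield, and trust a zero only from living tissue. Only one laboratory has described these deaths, so add a directly exposed plate if you want to check for yourself.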